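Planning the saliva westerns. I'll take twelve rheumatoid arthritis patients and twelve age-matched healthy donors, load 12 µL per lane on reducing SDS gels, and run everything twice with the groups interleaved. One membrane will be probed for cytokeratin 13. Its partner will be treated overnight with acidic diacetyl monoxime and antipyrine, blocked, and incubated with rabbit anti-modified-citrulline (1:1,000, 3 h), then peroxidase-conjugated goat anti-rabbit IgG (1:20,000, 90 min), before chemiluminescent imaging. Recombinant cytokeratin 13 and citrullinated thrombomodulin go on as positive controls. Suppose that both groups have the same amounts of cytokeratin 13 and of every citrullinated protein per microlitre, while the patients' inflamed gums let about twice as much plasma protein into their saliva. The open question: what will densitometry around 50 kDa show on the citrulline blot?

Your reducing gel puts human IgG heavy chain at about 50 kDa, close to cytokeratin 13, and patients will have roughly twice as much. The question is whether your secondary sees it. Goat anti-rabbit antibodies can cross-react with human IgG, but usually weakly, and here the target is reduced, denatured and treated overnight in acid, with the secondary at 1:20,000. For patients to read even 25% higher, that background would have to supply a quarter of the healthy signal. That is possible with a faint specific band and a long exposure, but it is not what I would expect.

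The chemistry also detects homocitrulline, so extra carbamylated plasma protein could contribute. However, that modification is normally sparse, and its main carrier, albumin, runs higher, at about 66 kDa.

I therefore expect similar densitometry around 50 kDa in both groups, with a patient-to-control ratio near one, because equal volumes contain equal amounts of citrullinated protein. Keep the comparison per volume, since normalising to total protein would make the patients look artificially low. A human-adsorbed secondary and a chemically treated strip without primary are inexpensive ways to confirm the band's specificity, although its position alone won't identify it as cytokeratin 13.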